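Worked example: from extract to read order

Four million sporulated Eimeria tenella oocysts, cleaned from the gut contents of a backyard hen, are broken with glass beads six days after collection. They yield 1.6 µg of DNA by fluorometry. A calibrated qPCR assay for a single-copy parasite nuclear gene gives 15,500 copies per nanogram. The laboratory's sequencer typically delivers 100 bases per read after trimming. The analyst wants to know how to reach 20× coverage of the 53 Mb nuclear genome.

First establish whose DNA is in the tube. Recently collected oocysts can give extracts containing very little parasite DNA, probably because material from the host and gut bacteria persists through cleaning. The warning signs are a yield far above what the oocysts could hold and few parasite copies per nanogram. In that event, about five weeks in dichromate at room temperature before extraction can greatly improve coverage.

Neither sign appears here. At 0.5 µg per million, these oocysts could hold 2 µg, which accommodates the yield. More decisively, one nanogram of pure nuclear DNA contains about 17,000 copies of a 53 Mb genome. The measured 15,500 therefore makes the extract roughly 90% parasite nuclear DNA, and organelles explain much of the remainder. Storage would have almost nothing to remove.

Prepare the library now. The number of reads equals depth × genome size ÷ (trimmed length × nuclear fraction), or 20 × 53,000,000 ÷ (100 × 0.9), which is about 12 million. Add the usual allowance for duplicates, and verify the mapped fraction after sequencing.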